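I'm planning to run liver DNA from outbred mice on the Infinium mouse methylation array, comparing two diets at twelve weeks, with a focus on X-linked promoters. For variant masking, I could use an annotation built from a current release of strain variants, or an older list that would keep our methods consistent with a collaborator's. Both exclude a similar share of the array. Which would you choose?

Best answer: Those similar shares describe the whole array, while your question concerns a small portion of it. Two inventories can agree in total even when one has nothing for that portion, because the rest dominates the sum. Wherever entries are lacking, bad measurements are kept by default.

In your case the autosomes set the percentages, and either mask could be thin on the X without your noticing. Outbred animals differ in genotype, so unmasked variants could add noise or masquerade as a dietary response.

I can't say that either mouse list has this defect, but the human 450K gives grounds for checking. Its Chen 2013 polymorphic list includes no X or Y probes, despite a cross-reactive companion that includes both. Recent annotations flag some 150–180 X probes at allele frequencies above 1%. Reference version probably contributes, though definitions of polymorphism differ too.

I would favour the current annotation, provided that it passes a direct count. Merge each list with the mouse manifest and tabulate unique probes by chromosome, without scaling from the overall rate or borrowing the human figure. Read an empty X row as missing coverage. Use the current list if it demonstrably covers the X, and report its release and how many X probes it removes.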